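An immunologist would naturally assume that two T cell receptors giving equal activation overnight are equally sensitive. But I read that the marker, CD69, climbs to a plateau, letting the weaker receptor catch up. The gap shows at four hours. More generally, a process that keeps running can erase its own early differences.

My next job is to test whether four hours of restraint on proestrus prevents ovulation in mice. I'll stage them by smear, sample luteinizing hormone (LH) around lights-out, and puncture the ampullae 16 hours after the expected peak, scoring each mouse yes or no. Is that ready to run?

My morning dissection corresponds to the overnight reading, and oocyte transport is what keeps running. Given time, an early ovulator's ampulla looks as empty as a non-ovulator's, so I'd overcount prevention. Some stressed mice with flat evening LH do have oocytes beyond the ampulla, probably released early.

Unlike the immunologist, I can recover the difference at the same hour, by looking further along. Flat LH and an empty ampulla aren't enough for a "no", so the plan needs amending. I'll collect both oviducts whole, open their full length whenever the ampullae are empty, and add a position column beside the count. "None detected" will require two undamaged oviducts searched from end to end.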